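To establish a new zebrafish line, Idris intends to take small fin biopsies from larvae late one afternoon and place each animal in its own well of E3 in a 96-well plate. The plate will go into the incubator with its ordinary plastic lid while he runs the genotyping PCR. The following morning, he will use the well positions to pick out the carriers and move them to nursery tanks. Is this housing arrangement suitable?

The arrangement is suitable. The case in which plate covering needs more thought is a behavioral recording lasting several days, with evaporated water replaced daily. There, zebrafish larvae keep up robust behavior for longer when the plate is sealed with adhesive film. The repeated concentration and dilution of salts in open wells is suspected of causing the difference. Someone planning that experiment should try film alongside refilled wells, using siblings, and look at survival, late activity, day/night contrast and losses to bubbles before choosing.

Idris is holding his larvae for a single night. The lid will limit evaporation over those hours, and the fish will leave before any refill is due, so there is no cycle of drying down and topping up. He is also measuring no behavior. All he needs in the morning is a healthy larva in a known position, and film would just be something to peel off without splashing the wells.

He should label the plate, keep it level, and leave it overnight under its ordinary lid.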